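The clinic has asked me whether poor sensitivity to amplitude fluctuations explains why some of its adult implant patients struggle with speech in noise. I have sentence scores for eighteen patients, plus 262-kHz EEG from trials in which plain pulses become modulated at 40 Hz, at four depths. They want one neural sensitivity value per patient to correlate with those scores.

My correlation depends on that value. Change-response growth curves would give inflated or missing thresholds, because that response generally disappears below full depth while encoding continues. I will instead test steady-state locking in the modulated portions, using Hotelling's T² on their 40-Hz Fourier coefficients.

First I must interpolate out the pulses at the opposite mastoid and request full-depth recordings at 34, 37, 40 and 43 Hz. Unwrapped phase-lag slope, in degrees per hertz, divided by 360 must indicate 30–50 ms, or I could be correlating artifact. Each patient's shallowest significant depth then enters as an upper bound, with no established equivalence to perception.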